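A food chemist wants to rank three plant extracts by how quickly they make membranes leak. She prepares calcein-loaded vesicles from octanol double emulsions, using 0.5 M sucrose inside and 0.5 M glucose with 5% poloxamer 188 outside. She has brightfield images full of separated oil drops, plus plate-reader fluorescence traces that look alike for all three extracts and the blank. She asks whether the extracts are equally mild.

**1. What must she establish before ranking them?**

She needs to know that loaded vesicles existed when the extracts were added. Her solutions lack glycerol, so 5% poloxamer may have broken the membranes during oil separation, leaving nothing to leak. Oil drops would appear either way.

**2. How can she find out?**

She should make a little untreated material with a fluorescent lipid and count outlines that retain calcein. Few filled outlines against a bright field point to rupture. Her own check matters because, for reasons still unknown, this formulation works routinely in some laboratories and fails almost entirely in others.

**3. How does she get a usable ranking if they ruptured?**

She should first try cutting poloxamer to 0.1% w/v outside, with 0.02% inside. If octanol then stays attached in her salt-free sugars, she can slow the confined droplets to about 1 mm/s, raise lipid concentration or anionic content, or centrifuge at 2,000 × g for one minute. Support for those fixes is limited to one setup. Once untreated vesicles hold dye, she can compare each extract's leakage rate with the blank.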